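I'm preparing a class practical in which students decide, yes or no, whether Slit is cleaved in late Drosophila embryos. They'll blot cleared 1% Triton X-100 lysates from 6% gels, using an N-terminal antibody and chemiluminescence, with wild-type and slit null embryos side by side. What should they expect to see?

Cross-reacting bands are the obvious concern, but the null lane will identify those. Your students will also be sampling only the soluble part of a tissue, which can mislead when a protein's pieces extract unequally and the conclusion rests on a piece left behind. Slit's C-terminal fragment may be such a piece. Depending on the lab, and for unknown reasons, it is clear near 80 kDa or seldom seen until collagenase reveals it near 40 kDa. Anyone interpreting its absence must check recovery first.

Your antibody, however, sees the N-terminal fragment, which appears in ordinary lysates, and you ask only whether cutting occurs. Losing every molecule of its partner could not change that answer.

Run the practical as written. Students should see full-length Slit and a band of roughly 150 kDa, both missing from the null lane, and can conclude that Slit is cleaved.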